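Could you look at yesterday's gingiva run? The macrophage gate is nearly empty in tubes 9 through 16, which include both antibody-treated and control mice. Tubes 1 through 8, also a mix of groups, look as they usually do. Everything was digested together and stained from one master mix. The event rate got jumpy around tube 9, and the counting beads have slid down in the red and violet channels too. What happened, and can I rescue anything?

This sounds like a partial clog or air bubble starting around tube 9, though I'm going by your description without the files. The beads are the giveaway, since their fluorescence doesn't depend on digestion or staining. Disturbed flow changes the transit time between lasers, so red and violet signals miss their collection windows while blue, usually the reference, looks normal. Your macrophages have probably just fallen out of the gate.

Plot time against a red, a violet and a blue channel for tubes 8 through 16. If there are stretches where the beads return to their usual position, gate on those and recalculate counts using beads from the same interval. If the shift persists, you may recover populations defined entirely by unaffected channels. I wouldn't just move the macrophage gate, because the signal loss also distorts compensation.

The best rescue is rerunning any leftovers today, especially if they were fixed and kept cold and dark. Have the instrument cleaned, the sheath filter purged and bead QC repeated to check laser delays, then include a good early tube for comparison.

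Otherwise, exclude the macrophage measurements from all eight tubes as a technical failure, since they would falsely suggest depletion. Next time, filter each sample just before acquisition and keep a time plot open.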